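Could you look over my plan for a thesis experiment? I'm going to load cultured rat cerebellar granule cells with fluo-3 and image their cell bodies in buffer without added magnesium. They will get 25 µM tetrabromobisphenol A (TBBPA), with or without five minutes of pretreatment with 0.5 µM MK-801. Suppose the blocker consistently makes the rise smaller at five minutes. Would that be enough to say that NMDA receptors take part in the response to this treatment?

Yes, it would. Cell-body imaging becomes misleading in these cells at 7.5–10 µM TBBPA, where MK-801 leaves the somatic rise unchanged even though NMDA receptor-dependent influx is taking place. The mistake there is to exclude the receptors on a negative result. You are using 25 µM, where somatic imaging does detect their involvement, and you would be interpreting a positive result.

Run the experiment as you have planned it, with your usual vehicle and blocker controls. Record a baseline for each cell, add TBBPA, and express fluorescence as a percentage of that baseline. Compare the groups at one and five minutes across your independent cultures. Keep the later reading even if the traces overlap early on, since the block may take time to become clear.

MK-801 does not have to abolish the response, as your claim is only that the receptors contribute. If it reduces the rise, the imaging has answered your question. Report that NMDA receptors are involved in the somatic calcium response to 25 µM TBBPA.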